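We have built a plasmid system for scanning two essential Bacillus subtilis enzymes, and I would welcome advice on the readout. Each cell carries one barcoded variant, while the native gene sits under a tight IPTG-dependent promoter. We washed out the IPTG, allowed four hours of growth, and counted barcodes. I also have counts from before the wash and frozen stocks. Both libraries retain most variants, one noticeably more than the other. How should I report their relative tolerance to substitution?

Hold off on that comparison. Cells still contain normal enzyme after you switch off its gene, so useless plasmid variants can remain detectable for several divisions. The delay can differ between enzymes, and your apparently tolerant library may simply be slower to clear.

Revive the stocks with IPTG, wash, and sample generation zero. Grow three cultures per library without IPTG, diluting before OD600 exceeds 0.5 and carrying over about 1,000 cells per variant. Add up log2(final OD/starting OD) to track generations, and count barcodes at 5, 10 and 15 with similar depth per variant.

Graph the proportion of variants with fewer than roughly ten reads over time. Score both libraries at the same generation, once both graphs have levelled. Fifteen generations is not established for your design, so go longer if either keeps rising. Report survivors over designed substitutions, alongside starting coverage and the decline from your four-hour figures.

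Flag survivors whose frequencies keep falling, since they may be impaired or still clearing, and retest unexpected active-site survivors as individual clones.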